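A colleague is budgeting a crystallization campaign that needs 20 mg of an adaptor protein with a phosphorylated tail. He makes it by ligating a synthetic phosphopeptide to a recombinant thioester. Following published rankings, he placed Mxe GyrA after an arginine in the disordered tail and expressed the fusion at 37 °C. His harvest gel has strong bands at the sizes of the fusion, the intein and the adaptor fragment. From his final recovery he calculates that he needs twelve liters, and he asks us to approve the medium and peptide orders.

Hold both orders until he has piloted a junction with glycine directly before the intein. The two smaller bands suggest that his fusion is hydrolyzing in the cells, so the budget includes growing protein that can never ligate. Arg, like Lys and Gln, can waste nearly half in warm cultures. Gly ranks poorly for thiolysis but typically wastes no more than about a tenth.

He should use a nearby native Gly or substitute one, remembering that moving the junction changes the peptide he must order. Findings elsewhere are mixed, so he should grow both constructs for about six hours at 25 °C. On a thiol-free gel, the lost fraction is free intein divided by free intein plus fusion, after each intensity is divided by molecular mass.

Next, he should cleave on chitin with 200 mM MESNA in strongly buffered HEPES, pH 7.4, allowing at least 12 hours at room temperature. He should confirm the +124 Da adduct, ligate near 1 mM if the fragments stay soluble, and check function. The volume to order is 20 mg divided by the better construct's milligrams of purified product per liter.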